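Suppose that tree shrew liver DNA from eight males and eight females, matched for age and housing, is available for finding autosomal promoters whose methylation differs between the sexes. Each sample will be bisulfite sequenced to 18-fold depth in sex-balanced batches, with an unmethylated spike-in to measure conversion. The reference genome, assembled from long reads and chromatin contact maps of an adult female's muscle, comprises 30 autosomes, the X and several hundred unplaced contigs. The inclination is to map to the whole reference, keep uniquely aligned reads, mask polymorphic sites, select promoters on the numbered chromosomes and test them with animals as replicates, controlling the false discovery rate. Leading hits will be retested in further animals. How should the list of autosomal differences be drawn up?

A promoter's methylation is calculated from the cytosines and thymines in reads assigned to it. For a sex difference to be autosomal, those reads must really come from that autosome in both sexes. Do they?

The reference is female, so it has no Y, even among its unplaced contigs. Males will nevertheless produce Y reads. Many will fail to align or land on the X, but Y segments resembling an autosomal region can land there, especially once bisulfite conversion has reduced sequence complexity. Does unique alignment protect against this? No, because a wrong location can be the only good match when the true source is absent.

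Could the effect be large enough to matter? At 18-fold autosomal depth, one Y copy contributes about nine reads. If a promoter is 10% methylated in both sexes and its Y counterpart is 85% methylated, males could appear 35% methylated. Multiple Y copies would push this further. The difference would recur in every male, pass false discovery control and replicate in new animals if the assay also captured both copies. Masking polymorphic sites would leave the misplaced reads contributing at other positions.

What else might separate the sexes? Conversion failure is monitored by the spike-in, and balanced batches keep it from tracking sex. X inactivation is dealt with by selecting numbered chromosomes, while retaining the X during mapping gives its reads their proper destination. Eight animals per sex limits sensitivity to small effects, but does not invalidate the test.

Can the numbered chromosomes be taken as autosomal, then? They were built from a female's DNA, so there was no Y sequence for the assembler to misplace within them. Long reads and contact maps also support their separation from the X. I see no reason to doubt those labels.

Does the remaining possibility of stray reads call for new data? It applies only where a promoter has a close copy on the Y. In my example, that copy would raise male depth from about 18 to 27, which should be visible across eight males and eight females. The existing alignments are therefore enough to look for it.

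I would draw up the list as proposed, using unique alignments to the whole reference, masking polymorphisms and testing promoters on the numbered chromosomes with animals as replicates at a controlled false discovery rate. When choosing hits to retest, I would flag any with excess male coverage or male-only variants. With that quick check, I am confident in the design, although small differences may go undetected.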